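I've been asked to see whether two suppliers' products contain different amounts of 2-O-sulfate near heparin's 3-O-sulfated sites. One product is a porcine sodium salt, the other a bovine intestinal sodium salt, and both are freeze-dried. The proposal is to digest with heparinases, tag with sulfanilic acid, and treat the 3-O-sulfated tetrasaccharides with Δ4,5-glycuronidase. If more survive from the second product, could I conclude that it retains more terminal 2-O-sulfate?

I'd be inferring structure from a reaction not happening. When a signal takes several conditions to appear, samples that meet the interesting one can still fail another. Gels for bacterial wall-cutting enzymes have this weakness: a clear band needs material to leave, and tightly crosslinked walls probably hold together despite some cuts.

My clear band is cleavage, which takes both a free 2-OH and a substrate that suits the enzyme. Many 3-O-sulfated tetrasaccharides have the first and still resist. A preference for neighbouring 6-O-sulfate probably contributes, and bovine intestinal heparin has less of that. I could overcall its 2-O-sulfation and credit the supplier with a difference that isn't there.

Survival won't support the conclusion, then. I'll treat both digests with Δ4,5 2-O-sulfatase alone, 20 milliunits for 24 hours at room temperature, beside untreated aliquots. I'll count peaks that give way to products 79.96 Da lighter at different retention times, and confirm in untagged material that their maximum near 232 nm sits about 2 nm low.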